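Anyone staining zebrafish muscle would expect a wasting drug to leave visible damage. However, larvae given dexamethasone can look normal while their wasting genes are active. Fibres come loose when the larvae are warmed to make them swim, probably because resting muscle bears too little strain to tear.

Mouse pups tested on entirely clean bedding may freeze instead of approaching their anaesthetized mother, probably because the place is unfamiliar. Adding bedding from home lets the approach appear. These cases share a logic: a stripped-down test leaves out the load or cue on which the result depends.

Exercise

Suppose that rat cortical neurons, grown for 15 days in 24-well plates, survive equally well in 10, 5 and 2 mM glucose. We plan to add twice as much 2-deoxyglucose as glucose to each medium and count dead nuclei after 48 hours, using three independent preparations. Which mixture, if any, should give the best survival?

Solution

The three media are known to be equivalent only while nothing hinders glucose use. Such comfortable conditions can conceal differences in reserve. The inhibitor is like the swimming, and low-glucose neurons may be like the weakened fibres. The pups supply only the warning about omission, since here the missing ingredient does harm. Predicting equal survival, or favouring the smallest drug dose, risks underestimating the need for glucose.

Analogy cannot rank the mixtures, but mouse hippocampal cultures offer a guide. At 1:2, their death rises as absolute glucose falls, even with less inhibitor, while 10/20 mM can match controls. Insufficient residual flux is a possible reason.

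We should therefore suspect that 10/20 mM will do best and 2/4 mM worst. To settle this for rat cortex, pair every mixture with a control containing the same glucose and mannitol in place of inhibitor. Divide propidium iodide-positive by Hoechst-positive nuclei, and see whether the excess over control grows as glucose falls.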